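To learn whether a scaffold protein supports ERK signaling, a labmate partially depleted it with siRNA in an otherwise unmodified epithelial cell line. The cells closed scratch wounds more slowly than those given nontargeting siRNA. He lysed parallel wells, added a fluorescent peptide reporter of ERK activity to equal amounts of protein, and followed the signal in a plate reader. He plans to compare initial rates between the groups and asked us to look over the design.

The planned comparison is appropriate. Pairing a reporter with a partial knockdown deserves a second look when the living cells or animals carry that reporter. It can then add a burden that controls tolerate and depleted cells do not, changing the very phenotype being explained. In that setting, one compares the knockdown with and without it.

His peptide, however, was added after lysis. The cells grew, signaled and migrated without ever meeting it, so the slow wound closure is already a reporter-free phenotype. Extra cultures to test for such an interaction would add nothing.

He should go ahead and fit slopes over the linear part of each trace, subtract the blank, and compare the groups across independent transfections. The ordinary assay checks apply: confirm depletion by immunoblot, show that an ERK inhibitor suppresses the signal, and repeat with a second siRNA. If the rates are consistently lower, he can report that depleting the scaffold reduces ERK activity in the extracts and also slows wound closure.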